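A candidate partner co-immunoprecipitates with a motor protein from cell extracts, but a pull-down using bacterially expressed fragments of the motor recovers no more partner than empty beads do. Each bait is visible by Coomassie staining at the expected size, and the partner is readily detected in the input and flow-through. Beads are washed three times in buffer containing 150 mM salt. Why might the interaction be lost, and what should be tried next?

Most likely the interaction needs something the bacterial fragments lack, although washing could also remove a weak binder.

- An adaptor or accessory chain may bridge the proteins. Add extract if your partner is purified, and identify candidates by mass spectrometry of the immunoprecipitate.
- The fragments may split the site, misfold or fail to dimerize, which Coomassie cannot reveal. Try longer or dimerized constructs.
- Binding may require phosphorylation, so test whether phosphatase abolishes the co-immunoprecipitation.
- The complex may dissociate quickly. Skip the washes and measure supernatant depletion with 10 to 20 µM bait.

Start with the depletion test, with and without extract, because it needs no cloning. If that fails, use full-length motor from insect cells or the native host.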